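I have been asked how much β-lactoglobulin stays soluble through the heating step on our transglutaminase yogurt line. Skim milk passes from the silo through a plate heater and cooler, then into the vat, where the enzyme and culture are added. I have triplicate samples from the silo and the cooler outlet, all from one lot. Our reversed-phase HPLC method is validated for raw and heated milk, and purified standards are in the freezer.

Transglutaminase makes me pause, because whey peaks from milk treated with it can stay level or grow while the monomers are being lost. Cross-linked products probably elute in the same places, and a claim of survival then needs a different separation, such as SDS-PAGE. Here, though, the enzyme enters at the vat, and both sampling points are upstream. None of my milk has met it, so the validated method applies as usual.

1. I will mix each sample and take equal measured portions, handling silo and outlet milk alike.

2. I will adjust each portion to pH 4.6 and record the volume added. This precipitates casein and heat-denatured whey protein, leaving the soluble fraction I was asked about.

3. I will centrifuge, pass the supernatant through a low-binding 0.45 µm filter, and prepare the filtrate for injection as the method specifies.

4. I will run a blank and a β-lactoglobulin calibration series, followed by the samples, with a check standard at the end to reveal drift.

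5. I will integrate the A and B variant peaks consistently, convert the areas to concentrations, add them, and correct for dilution. Any sample outside the calibrated range will be rerun at a suitable dilution.

6. I will calculate the percentage remaining soluble as 100 × mean outlet concentration ÷ mean silo concentration. Subtracting that from 100 gives the percentage denatured by this heating step, as judged by acid solubility.

7. I will report the result with its uncertainty from the triplicates and name both sampling points, so it is clear that the figure describes milk entering the vat.

A smaller outlet value can be read directly as heat loss, and an unchanged one as no detectable loss within the method's precision. This job needs no confirmatory gel or enzyme dose series.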